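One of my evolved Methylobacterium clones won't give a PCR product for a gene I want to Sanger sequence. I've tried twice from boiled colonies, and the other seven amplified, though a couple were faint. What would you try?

I'd try purified genomic DNA first. The faint bands suggest a marginal PCR, which is common with boiled, GC-rich Methylobacterium. However, two failures in the same evolved clone also make an insertion or deletion a real possibility.

1. Use about 10 ng of DNA with a polymerase suited to high GC, 3 to 5% DMSO or 1 M betaine, and 30 to 35 cycles. Run the ancestor alongside, and amplify an unrelated locus of similar size from both. If that control fails only in your clone, dilute the DNA tenfold or clean it again.

2. If the control works but your gene fails, extend long enough for an extra 3 to 5 kb. Insertion sequences often move during Methylobacterium evolution, and the larger product may not amplify with your usual program. Sequence any larger band from both ends.

3. If there is still nothing, try primers 1 to 2 kb farther out, plus an internal pair. A shortened outer product indicates a deletion that removed a primer site. An internal product alone suggests a large insertion or rearrangement, while no product from either suggests a larger deletion.

If that doesn't resolve it, whole-genome sequencing, ideally with long reads, beats ordering more primers. Keep the clone, because losing this gene could be its adaptive mutation.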